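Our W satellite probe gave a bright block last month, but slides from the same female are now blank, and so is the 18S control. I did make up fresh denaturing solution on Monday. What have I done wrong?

The new denaturing solution is my main suspect, because losing 18S too points to a shared step. Remake it, typically as 70% deionised formamide in 2× SSC at pH 7.0, using a different formamide bottle if possible. Denature for two minutes at 70 to 72 °C, measured inside the jar, then transfer straight into ice-cold 70% ethanol.

Compare Monday's solution with the replacement on two slides using only 18S. Under DAPI, crisp but unlabelled chromosomes suggest too little denaturation, while puffy, hollow ones suggest too much.

If both stay blank, view an old positive slide to check the microscope, then check probe denaturation, wash temperature and any detection reagents. Should those pass, drop fresh slides, as the stored ones may have deteriorated. Save the W probe until 18S returns.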